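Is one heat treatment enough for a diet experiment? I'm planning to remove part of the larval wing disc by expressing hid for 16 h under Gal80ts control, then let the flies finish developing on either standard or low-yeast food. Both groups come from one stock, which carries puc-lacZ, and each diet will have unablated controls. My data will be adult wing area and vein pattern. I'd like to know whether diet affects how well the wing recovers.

One treatment is enough. Extra schedules matter when you ask which disc cells activate JNK, because a long hid pulse with recovery leaves puc-lacZ mainly in survivors, while a short pulse with recovery labels dying cells too. Your measurements, though, are adult size and pattern. The reporter happens to be in your stock, but none of your conclusions depends on which cells express it. Give both diet groups the same 16 h ablation, compare each with its unablated controls, and score the wings as planned.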